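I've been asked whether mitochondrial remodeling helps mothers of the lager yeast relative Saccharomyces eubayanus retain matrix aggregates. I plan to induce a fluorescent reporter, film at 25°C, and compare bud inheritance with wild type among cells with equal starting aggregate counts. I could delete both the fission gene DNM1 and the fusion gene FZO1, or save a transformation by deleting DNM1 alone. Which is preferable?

The obvious worry is that mutants might make more aggregates, but matching the starting counts deals with that.

More troubling is that the shorter plan breaks one mechanism and asks only whether the job still gets done. Anything else capable of doing it will make the broken mechanism appear unimportant. I think of vinculin, an adhesion protein latched shut at two places. Weaken one latch and it still won't form droplets with its partner talin, although that latch really does help to close it.

In baker's yeast, the counterpart of the second latch is a change of shape. Fusion without fission produces nets, and aggregates concentrate there, so dnm1Δ mothers can retain them better than normal. I can only suspect this in S. eubayanus, but it could make me conclude that fission is harmful.

I'll take the double deletion, since dnm1Δ fzo1Δ stays tubular in baker's yeast and avoids that masking. I'll delete DNM1 first and verify tubules and absent fission with frames every ten seconds. The intermediate strain will show whether nets collect aggregates here. After inducing for 90 minutes, I'll track cells for at least another 90, looking for slower clustering and more inheritance. I'll also include dnm1Δ mgm1Δ, thought to interrupt the matrix, to test whether the leftover clustering needs a continuous one.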